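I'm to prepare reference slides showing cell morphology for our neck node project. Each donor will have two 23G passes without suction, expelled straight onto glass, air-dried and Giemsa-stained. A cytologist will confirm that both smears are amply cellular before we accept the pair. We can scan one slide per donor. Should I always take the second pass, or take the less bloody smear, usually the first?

Picking a minute sample for its cleanliness gives me pause, because the cleanest can also be the one with least in it. That matters for soluble proteins from these nodes. Flushing dilutes the needle's contents about a hundredfold, recovery becomes limiting, and the second pass seems to perform better despite its colour.

For that argument to apply, the clean sample would have to risk containing too little to read. Mine go directly onto glass, and a cytologist will already have seen plenty of cells on both. What remains is how clearly those cells show. These are the ordinary conditions of smear cytology, where blood obscures detail and clots trap cells.

I'll scan the less bloody smear from each pair, which will generally be the first.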